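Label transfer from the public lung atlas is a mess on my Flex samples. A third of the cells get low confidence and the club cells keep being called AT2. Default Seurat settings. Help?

My best bet is a mismatch between Flex and the mostly 3' atlas, since probes change relative gene abundances and omit some genes. Rerun with both objects restricted to shared genes and normalized the same way. Choose 2,000 to 3,000 features variable in both, and try reduction = "cca" with dims = 1:30 in FindTransferAnchors, plus weight.reduction = "cca" in TransferData. Transfer broad labels first, then repeat within the epithelium, downsampling the reference so AT2 cells don't swamp club cells.

The next suspect is ambient surfactant RNA. Plot SFTPC in T cells and endothelium, and if it's widespread, run SoupX or CellBender on each sample before transferring. If the low scores instead follow low UMIs or mixed lineage markers, tighten QC and run scDblFinder.

Some of it may be biology. Distal secretory cells expressing SCGB3A2 and SFTPB share much of the AT2 program, and older references lack a label for them. True AT2 cells should have high SFTPC with LAMP3 and ABCA3, whereas club cells show SCGB1A1 or SCGB3A2 with SOX2. Check that these are in your probe set before interpreting a zero.

If transfer stays poor, cluster your own data and annotate by markers, with CellTypist as a second opinion. Look at the runner-up scores too, because a cell split between two neighboring subtypes can safely take their parent label.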